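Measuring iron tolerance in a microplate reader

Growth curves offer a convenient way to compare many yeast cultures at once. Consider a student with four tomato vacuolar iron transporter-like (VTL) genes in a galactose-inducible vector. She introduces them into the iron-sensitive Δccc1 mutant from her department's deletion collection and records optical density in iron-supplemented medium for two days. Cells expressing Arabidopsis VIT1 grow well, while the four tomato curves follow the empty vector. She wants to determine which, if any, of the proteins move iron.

Before fitting any curves, she should identify the host. The usual haploid collection is built in BY4741, where a VTL can give no rescue even though it restores some growth in DY150, a W303 derivative. A plate reader measures growth precisely, but cannot detect an advantage that the cells never gain. Extra wells reproduce the same host, and a successful VIT1 control does not guarantee that weaker activity will show.

The experiment should therefore be repeated as follows.

1. Acquire DY150 Δccc1 and its wild-type parent. A new CCC1 deletion in another W303 strain is an alternative, provided it is validated.
2. Transform the mutant separately with each candidate, empty vector, VIT1 and, where possible, a VTL known to complement. Give the parent empty vector.
3. Inoculate replicate wells at equal density in synthetic galactose medium that selects for the plasmid. Include a series of FeSO4 concentrations and a condition with no added iron. The 5 mM used in agar may not suit liquid culture.
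4. Subtract cell-free blanks for each concentration, because iron precipitates scatter light.
5. Verify that every strain grows without added iron. Then choose a concentration that inhibits the empty-vector mutant while allowing the positive controls to grow.
6. Compare each candidate's growth with that of the empty-vector mutant. An intermediate curve counts as rescue if it is reproducible.
7. For candidates that remain negative, examine lower iron concentrations and establish whether the protein accumulates and where it resides.

The preference for DY150 rests on little evidence, and its cause is unknown. Running both hosts together will show whether it matters for these genes. Meanwhile, the original curves are inconclusive.

A positive result supports removal of cytosolic iron, without establishing its destination, the protein's metal specificity or its location in tomato. A negative in both hosts still leaves transport in the plant possible.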